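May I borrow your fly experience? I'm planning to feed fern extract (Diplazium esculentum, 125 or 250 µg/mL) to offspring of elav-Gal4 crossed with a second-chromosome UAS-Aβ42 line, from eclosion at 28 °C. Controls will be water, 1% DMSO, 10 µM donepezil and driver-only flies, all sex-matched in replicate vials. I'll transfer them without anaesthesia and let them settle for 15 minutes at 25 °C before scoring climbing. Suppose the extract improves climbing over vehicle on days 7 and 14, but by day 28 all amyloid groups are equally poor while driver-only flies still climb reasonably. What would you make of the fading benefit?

What stands out is that every amyloid group is poor by day 28, so the assay has probably reached its floor. Gal4 drives strongly at 28 °C, and accumulating Aβ42 can overtake modest protection. Driver-only flies still climb, so age alone doesn't explain it.

Could the insertion site be responsible? Extract and vehicle flies carry the same single copy, so it can't itself create their difference, and a heterozygous disruption rarely causes such severe decline.

I'd read this as a real, partial benefit that delays or eases the climbing deficit without preventing it. The fading needn't mean the extract stopped acting. Scoring day 21 would help show how long the advantage lasts.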